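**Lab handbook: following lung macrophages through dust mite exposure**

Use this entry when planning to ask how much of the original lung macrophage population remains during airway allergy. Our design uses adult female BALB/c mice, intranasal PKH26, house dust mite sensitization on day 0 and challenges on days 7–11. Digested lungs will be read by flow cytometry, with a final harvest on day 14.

1. **Give 75 µl of 13 µM dye 18 hours before sensitization, and harvest a baseline group early.** Both macrophage gates normally start about four fifths positive.
2. **Above all, sample during challenges.** The CD11b-positive dendritic cell gate turns transiently positive then, while monocytes and granulocytes stay essentially negative. Days 8 and 11 are sensible choices rather than established peaks.
3. **Include dyed saline mice and undyed allergen mice each day.** The former show labeling without inflammation, and the latter set thresholds. Begin with three or four per group, remembering that weak signals can escape and one negative day settles nothing.
4. **Gate every population before displaying the dye.** Use low versus high CD68 to separate dendritic cells from macrophages, because CD11c, CD11b and MHCII are shared.
5. **Try CD64 and MerTK when dendritic cells read positive.** Disappearance of the signal suggests macrophage spillover. Confirm that your macrophage findings hold.
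6. **Keep the compartments separate.** Pooling masks the falling interstitial fraction behind the steady alveolar one. Report labeled counts and fractions against each compartment's own baseline.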